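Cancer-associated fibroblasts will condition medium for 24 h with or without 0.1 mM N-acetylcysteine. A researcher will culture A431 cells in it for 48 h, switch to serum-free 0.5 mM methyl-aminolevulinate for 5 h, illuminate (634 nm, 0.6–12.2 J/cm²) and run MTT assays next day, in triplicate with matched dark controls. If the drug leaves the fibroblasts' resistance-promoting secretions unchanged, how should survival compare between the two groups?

Survival should be about the same in both groups. It should fall as the light dose rises from 0.6 to 12.2 J/cm², and the two curves, each normalised to its own dark control, should overlap within experimental error.

Methyl-aminolevulinate is converted to protoporphyrin IX, which generates singlet oxygen under red light. If both media contain the same resistance-promoting secretions, the A431 cells receive the same protection against that damage.

Leftover N-acetylcysteine does travel with the conditioned medium, so could it protect the tumour cells directly? It would need either to be present during illumination or to leave a lasting rise in glutathione. However, 0.1 mM is low compared with the several millimolar usually used for antioxidant protection, and it adds only modestly to the cysteine supply already provided by the medium's cystine. Much of it will oxidise over the three days of culture, and the medium is replaced five hours before illumination. Any direct protection should therefore be too small to separate the curves appreciably.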